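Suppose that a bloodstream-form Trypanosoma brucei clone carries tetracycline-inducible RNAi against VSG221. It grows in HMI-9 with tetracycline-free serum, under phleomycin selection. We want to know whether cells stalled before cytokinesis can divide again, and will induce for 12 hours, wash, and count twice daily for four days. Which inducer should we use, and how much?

The conclusion here rests on a stimulus being absent after its removal. Yet removal is always fractional, and a small fraction of a great excess may still be an effective dose. The customary 1 µg/ml tetracycline is roughly 500 times what VSG arrest requires. Whatever remains could prolong the knockdown, so we would underestimate the cells' capacity to recover. This is a plausible risk, not a demonstrated failure.

Chemistry might seem to favour tetracycline, which decays faster and binds the repressor less tightly. In practice, however, doxycycline is preferred. About 300 pg/ml gives maximal arrest and still permits regrowth, while tetracycline needs about 2 ng/ml and is reported to vary more between experiments.

Because these figures rest on one line, test the clone at 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline alongside routine induction. Select the lowest dose whose growth curve matches full induction in every repeat. Apply it at about 3×10^5 cells per ml for 12 hours, pellet, wash in 20 ml of medium and resuspend with phleomycin alone. Follow VSG mRNA as well as counts, allowing for about a day's lag.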